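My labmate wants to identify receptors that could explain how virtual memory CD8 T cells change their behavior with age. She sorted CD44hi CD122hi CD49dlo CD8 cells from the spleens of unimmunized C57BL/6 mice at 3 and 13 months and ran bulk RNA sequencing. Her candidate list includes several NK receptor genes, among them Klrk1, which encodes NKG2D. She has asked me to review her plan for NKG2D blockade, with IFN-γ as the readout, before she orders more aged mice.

The blockade should wait until she knows which cells supplied the Klrk1 signal. Her sort collected Ly49+ CD8 regulatory T cells together with Ly49− virtual memory cells. The regulatory population peaks near the age of her older group and increases its NK receptor gene expression with age. Either change could put Klrk1 on her list without any change in virtual memory cells.

The readout has the same weakness. Helios+ regulatory cells make little or no IFN-γ, so a larger share of them would look like a weaker response.

I recommend repeating the sort with these changes.

1. Add clone 14B11, which recognizes Ly49C/F/I/H, on a separate fluorochrome. Include Ly49A and Ly49G2 antibodies to catch cells that it misses.
2. Work from live single CD3+ CD8β+ lymphocytes through CD44hi to CD122hi CD49dlo.
3. Divide that population by Ly49, judging negative staining from naive CD8 cells and positive staining from NK cells. Collect both fractions separately at both ages. This is the change that matters most.
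4. Record each animal's Ly49+ proportion, f. Virtual memory frequency is the original gate frequency × (1 − f). Report numbers per spleen too.
5. Fix an aliquot and look for strong Helios enrichment in the Ly49+ fraction. Foxp3 is not a marker for these cells. Some Ly49+ cells lack Helios and can make cytokines, so the fraction is not purely regulatory.
6. Measure Klrk1, surface NKG2D and stimulated IFN-γ in each fraction.

If NKG2D rises with age within the Ly49− cells, her blockade has a sound basis. If the rise is confined to Ly49+ cells, the project concerns a different population. Her present libraries describe only the mixture.

Other groups have had mixed results with this distinction, so she should treat the new sort as a test of whether it applies to her animals.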